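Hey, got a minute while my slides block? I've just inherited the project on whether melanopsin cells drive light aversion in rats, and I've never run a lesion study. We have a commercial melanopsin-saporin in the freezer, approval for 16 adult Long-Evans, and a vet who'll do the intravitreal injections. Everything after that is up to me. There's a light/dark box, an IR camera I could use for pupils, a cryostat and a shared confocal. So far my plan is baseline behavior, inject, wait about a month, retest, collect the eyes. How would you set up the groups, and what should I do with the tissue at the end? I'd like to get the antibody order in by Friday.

I'd use four rats for a dose pilot, then compare six toxin with six IgG-saporin controls, balanced for sex and baseline preference. Inject both eyes, since one intact eye can sustain aversion. First check that your conjugate recognizes rat melanopsin, because the usual commercial one targets mouse.

Pilot two doses, perhaps 200 and 400 ng per eye in 3 µl, checked against the datasheet. A month's wait is sensible. Follow the lesion through sustained pupil constriction after bright blue light, and run the box blinded, at a fixed time of day, just once before and after to limit habituation.

Fix the eyes for an hour in 4% paraformaldehyde. Whole-mount one retina per rat for melanopsin counts, as these cells are sparse, and co-stain for Brn3a to check that conventional ganglion cells survived. Section the other eye vertically for photoreceptor layer and total thickness, gliosis and calbindin, counting horizontal and amacrine cells separately. Even with a selective antibody, an immunotoxin can kill cells in other layers while photoreceptors look normal. Yours may not, but check from the pilot onward, since substantial losses would stop you attributing behavior to melanopsin cells alone.

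For Friday, order rat-validated rabbit anti-melanopsin, mouse anti-Brn3a, mouse anti-calbindin, chicken anti-GFAP, matching cross-adsorbed donkey secondaries and the control conjugate. Try the staining on spare rat tissue first.

Expect some surviving melanopsin cells, and plot behavior against each rat's count. If aversion persists, those survivors could be enough to drive it.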